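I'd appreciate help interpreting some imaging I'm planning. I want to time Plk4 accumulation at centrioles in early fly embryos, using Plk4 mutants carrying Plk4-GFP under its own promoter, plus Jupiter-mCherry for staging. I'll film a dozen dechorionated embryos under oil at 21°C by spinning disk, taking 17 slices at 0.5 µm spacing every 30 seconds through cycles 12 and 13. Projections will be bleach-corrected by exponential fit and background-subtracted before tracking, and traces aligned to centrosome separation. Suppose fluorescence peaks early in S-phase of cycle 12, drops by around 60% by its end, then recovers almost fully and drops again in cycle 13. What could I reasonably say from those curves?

A falling signal could suggest photobleaching, but bleaching would not produce a near-complete recovery and second fall in step with the cycle, and a smooth exponential correction would not create them. Your 8 µm stack should contain the cortical centrosomes, while native-promoter expression in the mutant background makes GFP a reasonable measure of centriolar Plk4. Provided the pattern repeats across embryos, you can say that centriolar Plk4 levels oscillate in cycles 12 and 13, peaking early in S-phase of cycle 12, falling about 60% by its end and rebuilding almost fully for the next cycle. Quote peak times relative to centrosome separation, at roughly 30-second resolution.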